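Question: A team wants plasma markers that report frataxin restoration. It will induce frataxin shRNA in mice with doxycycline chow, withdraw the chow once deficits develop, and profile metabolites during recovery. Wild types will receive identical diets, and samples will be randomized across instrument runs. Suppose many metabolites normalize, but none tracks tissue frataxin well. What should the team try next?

Model answer: Instrument drift is an unlikely source of the normalization, because run order is randomized. More telling is that recovery is triggered by removing an agent that acts on the very system being repaired. Such an agent may disturb that system only when it is already damaged, so subtracting healthy controls leaves its signature in place.

Doxycycline inhibits mitochondrial ribosomes, and frataxin loss may leave mice unable to compensate. The metabolites could therefore be reporting antibiotic clearance, and would fail as markers of frataxin therapy. This remains a suspicion to test, since the proposed sensitivity rests on weight and movement, and results across laboratories are mixed.

The team should raise frataxin while holding doxycycline constant. It should package a cDNA recoded to evade the shRNA in AAV, and pilot doses for near-normal expression without cardiac overload. Affected mice are then randomized to that vector, empty vector or, for comparison, withdrawal. Plasma and tissue frataxin are sampled at baseline, early in recovery and at about twelve weeks. Metabolites that follow the protein in mice still taking the drug go forward, while those responding only to withdrawal are set aside.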